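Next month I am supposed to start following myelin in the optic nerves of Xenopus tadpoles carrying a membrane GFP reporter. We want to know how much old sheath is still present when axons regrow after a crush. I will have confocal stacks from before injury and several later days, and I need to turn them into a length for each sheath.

The natural first move is to add up the bright bits, but that treats unseen membrane as gone. Mouse cortical sheaths can look broken after axon loss, with some evidence of faint links that confocal misses, so tadpoles deserve a quick check.

I will reimage several broken-looking sheaths with extra power or averaging, counting any thin strand above background that follows the sheath in single slices. If strands show, I keep those settings from baseline onward. If none show, I try two-photon on the same sheaths and change microscopes only if it adds meaningful length.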